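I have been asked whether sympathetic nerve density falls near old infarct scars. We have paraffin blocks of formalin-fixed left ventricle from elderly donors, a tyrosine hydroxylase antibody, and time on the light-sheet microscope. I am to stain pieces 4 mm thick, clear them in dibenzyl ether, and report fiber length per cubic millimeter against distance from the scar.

My length estimate depends on tracing faint fibers through muscle full of lipofuscin. Peroxide will probably leave granules bright enough to fool the software, so I need copper sulfate. On slides I would apply it after staining, but in a cleared block that suppresses the label too. Lost fibers would read as denervation, and I cannot count on washing to bring them back.

So the copper goes in before any antibody. After dewaxing, delipidating, bleaching and washing, I will shake the pieces in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark at room temperature. Two one-hour PBS washes and an overnight wash follow. Staining can then take weeks, because the pigment stays dim.

The evidence for this order is qualitative and other labs report mixed results, so I will first run neighboring pieces with and without pretreatment, each with a no-primary control. At fixed settings, I will measure background and background-subtracted fiber brightness at the surface and center. Tracing starts once I see granules fade while fibers hold.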